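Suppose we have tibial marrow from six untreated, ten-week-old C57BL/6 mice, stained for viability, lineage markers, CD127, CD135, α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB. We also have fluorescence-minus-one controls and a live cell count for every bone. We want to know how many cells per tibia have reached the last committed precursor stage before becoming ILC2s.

Marrow contains cells caught at successive points in development, so the gates follow from when each marker changes.

| Stage | α4β7 | PD-1 | IL17RB | IL18Rα | ST2 |
|---|---|---|---|---|---|
| Uncommitted | High | + | − | + | − |
| Early committed | Falling | + | + | + | − |
| Late committed | Low | − | + | + | − |

All three stages lie among live, single Lin⁻ CD127⁺ CD135⁻ cells, which gives the parent gate. Because α4β7 drops as IL17RB rises, the customary α4β7⁺ requirement would discard much of the last row. We therefore accept every level.

Next we remove ILC2s by requiring ST2 negativity, since some would slip through a CD25⁻ gate. IL18Rα is lost only after ST2 is gained, so we keep IL18Rα⁺ cells. Among those remaining, only the late stage is PD-1⁻ IL17RB⁺, which gives the final gate. With boundaries set from the controls, the count is:

Cells per tibia = (final gate events ÷ live singlet events) × live cells per tibia.

This ordering has limited support, and proving that individual cells are committed requires clonal assays. As a first check, confirm that α4β7 is lower in the final gate than on uncommitted cells.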